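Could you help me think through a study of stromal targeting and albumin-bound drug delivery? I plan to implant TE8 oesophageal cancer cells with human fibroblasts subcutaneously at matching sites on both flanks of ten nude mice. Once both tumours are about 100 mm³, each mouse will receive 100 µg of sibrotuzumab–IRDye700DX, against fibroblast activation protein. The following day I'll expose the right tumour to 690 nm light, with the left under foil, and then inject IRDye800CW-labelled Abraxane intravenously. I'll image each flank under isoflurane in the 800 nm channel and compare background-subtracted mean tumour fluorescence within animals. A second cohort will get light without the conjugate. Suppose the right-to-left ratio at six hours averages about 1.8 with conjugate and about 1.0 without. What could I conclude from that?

IRDye700DX damages the membranes of antibody-bound cells when it absorbs 690 nm light. Both tumours receive the conjugate, but only the right has it activated, and both then draw labelled Abraxane from the same circulation. Each mouse therefore controls for its own dose and clearance, while the second cohort tests for heating or any other effect of light alone.

Could the 700DX itself add to the 800 nm signal? It would have to be much brighter on the right, yet it emits weakly in that channel, is present on both sides and is bleached by irradiation. Any spillover would slightly lower your ratio.

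Provided the effect is consistent across mice, you can conclude that light activation of the FAP-targeted conjugate increases tumour accumulation of labelled Abraxane, with about 80% more signal at six hours, and that light alone does not. This supports stromal photoimmunotherapy as a way to improve delivery of the albumin carrier. Report the geometric mean ratio with its confidence interval, and compare log ratios between the cohorts.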